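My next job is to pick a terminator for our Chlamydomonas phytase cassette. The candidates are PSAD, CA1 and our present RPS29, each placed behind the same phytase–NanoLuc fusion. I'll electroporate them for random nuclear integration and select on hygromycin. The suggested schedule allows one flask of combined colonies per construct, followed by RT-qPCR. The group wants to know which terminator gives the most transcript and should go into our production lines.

What would actually be in those flasks? Resistance doesn't tell me that a clone expresses the fusion, and often most don't. With few expressers, I could get three similar mRNA values from cassettes whose activities are far apart. Only one study underlies that warning, so I'll let my own clones decide the route.

I can't assume an expressing fraction, because results run from under 5% to about 80% between labs and constructs. PSAD or CA1 can also yield more expressers than RPS29, which makes the count useful in itself. I'll read 96 random clones per terminator against the parent.

If all three are mostly positive, I can try the combined flasks, and enrich if activity differs without a matching mRNA difference. If nothing lights up, I'll screen more and rethink the fusion. If any one has just a minority, all three get enriched.

That means about 160 random colonies each, the same number for all, grown for three days in 200 µL TAP. I'll mix 50 µL of each culture with 50 µL Nano-Glo, read the light, take off the parent's signal and divide by chlorophyll fluorescence (excitation 440 nm, emission 680 nm).

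The crucial part is taking RNA from only the top five per terminator. I'll expand and retest them in case expression has been lost. If RPS29 leaves me short of five, I must enlarge all three screens equally. Then I'll pool equal cell numbers and make DNase-treated RNA from about 3 × 10^7 cells per pool.

The RT-qPCR signal has to be well clear of my parental and no-reverse-transcriptase controls. I'll subtract GBLP Cq from transgene Cq for ΔCq, subtract the RPS29 ΔCq for ΔΔCq, and use 2^(−ΔΔCq) as the fold change.

I'll bring the group two separate numbers per terminator, the relative mRNA in its best clones and the fraction of clones expressing, and recommend a cassette with both in view.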